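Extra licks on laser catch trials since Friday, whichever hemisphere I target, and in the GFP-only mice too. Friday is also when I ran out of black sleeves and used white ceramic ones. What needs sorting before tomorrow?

Your mice are most likely seeing light escaping through the white sleeves and treating it as a cue. White ceramic glows, and the effect in GFP-only mice rules out the opsin.

Before tomorrow:

- Cover each connection with black heat-shrink or opaque black tape, from the patch cord ferrule down to the cement. Shrink the tubing off the animal, making a cover you can slide on.
- Let your eyes adapt to the dark, then check for leaks at working power using a spare implant with its tip blocked. Avoid looking into the beam. A phone camera helps, especially as goggles will hide the glow.
- Check the headcaps too, and coat any glowing cement with black nail polish.
- Run a GFP-only mouse first, comparing false alarms on laser and no-laser catch trials. If they match again, carry on.

If the extra licks persist, add a masking LED of the same colour near the eyes, pulsed with the laser's timing on every trial, and allow a session or two for adjustment. Also try firing with the light blocked upstream of the mouse, since licking then would point to a shutter click or similar sound.

Flag all sessions since Friday and leave them out of the main laser analysis, because cued licking can inflate hits as well as false alarms.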